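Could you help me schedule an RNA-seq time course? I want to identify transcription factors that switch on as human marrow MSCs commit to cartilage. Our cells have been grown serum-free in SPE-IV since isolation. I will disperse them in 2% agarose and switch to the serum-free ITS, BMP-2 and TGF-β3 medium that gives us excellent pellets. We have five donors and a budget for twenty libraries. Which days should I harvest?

Harvest on days 0, 3, 10 and 21, but first add 5% SPE-IV to every induction feed. Marrow MSCs expanded without serum can die in agarose within ten days in medium that supports their pellets, so your expression changes could reflect dying cells and selection of survivors. The supplement preserves viability while allowing chondrogenesis. Evidence for that dose comes from one laboratory, so run live/dead staining on spare, undigested gels fed with and without it around day 10. Confirm survival before paying for libraries.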